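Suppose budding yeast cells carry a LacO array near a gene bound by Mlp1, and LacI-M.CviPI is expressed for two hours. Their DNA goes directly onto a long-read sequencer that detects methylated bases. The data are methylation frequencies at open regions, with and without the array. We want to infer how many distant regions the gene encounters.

Marks are stable, so any sequencer reports the array's accumulated encounters. Adjacent DNA travels with the array and gets marked regardless. Distant DNA gets marked only within the volume explored, which should shrink as the tether to the pore shortens. Counts therefore reflect tether length as well as partners, falling several-fold or more within about 3 kb. Hence, place the array 7–9 kb from the nearest Mlp1 peak, and compare genes at equal distances. The motion is inferred, so test a low count by moving a close array past 6 kb.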